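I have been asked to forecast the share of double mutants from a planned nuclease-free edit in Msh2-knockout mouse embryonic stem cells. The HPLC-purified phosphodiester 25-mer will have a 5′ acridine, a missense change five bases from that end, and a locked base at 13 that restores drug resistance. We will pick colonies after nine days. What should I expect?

Mismatch repair is the obvious worry, but these cells lack Msh2, so I can set it aside.

What concerns me more is relying on a guard at the tip to preserve something further in. A cap can obstruct enzymes that start from an end, while those that cut within a strand simply bypass it. This arm apparently suffers the second kind of attack, which would separate my missense change from the selected base. The acridine may give fuller plates, but I should forecast only around one double mutant per ten colonies.

To improve that, I need resistant bonds starting at the missense base and running towards the centre. I'll request phosphorothioates at 5–6, 6–7 and 7–8, and no others, since shifting the trio inward sacrifices about half the benefit or more. Roughly nine in ten is then plausible, although that figure comes from one locus. I'll pilot both designs, recording colony yield and double-mutant fraction, before promising a number.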